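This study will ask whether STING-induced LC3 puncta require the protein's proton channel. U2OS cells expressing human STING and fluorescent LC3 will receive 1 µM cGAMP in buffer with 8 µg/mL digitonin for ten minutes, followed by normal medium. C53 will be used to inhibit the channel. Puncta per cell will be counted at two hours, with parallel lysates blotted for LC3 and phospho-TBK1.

Most LC3 puncta form on vesicles that STING occupies after leaving the Golgi, so a low count speaks to the channel only if STING gets that far. C53 applied alongside cGAMP prevents Golgi arrival in these cells, and phospho-TBK1 blots can miss the failure.

The primary comparison will therefore be cGAMP alone against cGAMP with C53 added at 30 minutes, before lipidation develops. Addition at two hours would be too late to reverse it. Because laboratories obtain different trafficking results, simultaneous treatment and C53 alone will also be examined at our working dose. All four groups will be imaged for STING and GM130 from 0 to 120 minutes. TGN46 is unsuitable because it departs when STING arrives.

Would fewer puncta despite normal transit mean that proton flow is required? Our best guess is yes, though C53 might instead uncouple STING from the lipidation machinery. We will report support for channel dependence only if puncta and lipidated LC3 both decline while Golgi entry and exit are preserved.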